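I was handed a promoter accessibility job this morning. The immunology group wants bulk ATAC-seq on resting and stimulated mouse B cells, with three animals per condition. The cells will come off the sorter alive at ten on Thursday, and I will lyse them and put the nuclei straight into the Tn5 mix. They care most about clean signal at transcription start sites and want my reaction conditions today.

Most people would reach for the standard 37 °C tagmentation, so is there any reason for me to depart from it? There would be if the nuclei were formaldehyde-fixed, because 55 °C then improves start site enrichment by roughly half, at the price of extra mitochondrial reads. But these cells go directly from live sorting to lysis and Tn5, so nothing is crosslinked. In native nuclei, the hotter reaction would reduce the very enrichment the group wants. I will run all six samples at 37 °C for 30 minutes, as usual.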